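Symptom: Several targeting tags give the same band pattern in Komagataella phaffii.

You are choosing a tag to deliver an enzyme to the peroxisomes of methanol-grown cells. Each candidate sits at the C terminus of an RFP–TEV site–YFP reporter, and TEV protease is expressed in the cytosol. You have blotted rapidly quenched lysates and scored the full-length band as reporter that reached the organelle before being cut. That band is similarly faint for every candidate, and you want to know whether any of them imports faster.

Likely cause: The full-length band measures import only if cutting stops at the peroxisomal membrane. Peroxisomes accept folded proteins along with their binding partners, so the protease can probably enter on the reporter and cut it inside. This can hide even a tenfold difference, and faster quenching cannot undo cleavage in the living cell.

Remedy: Measure where RFP ends up. RFP released in the cytosol stays outside, whereas RFP released after import stays inside.

1. Express CFP-tagged protease from several promoters, and use CFP brightness to match levels between strains.
2. Check that RFP is punctate without protease. A cytosolic pool here means that import is incomplete or saturated. Check also that an untagged reporter is diffuse.
3. Grow all strains alike, and image live cells by confocal microscopy with a 100× objective, identical settings and no saturated pixels.
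4. Outline peroxisomes using YFP, which retains the tag. Subtract background, then divide mean peroxisomal RFP brightness by mean cytosolic RFP brightness to obtain B.
5. Estimate v, the peroxisomal share of cell volume, as mean peroxisome volume times number per unit cell volume. Methanol greatly enlarges this compartment, so the value of 0.0085 for glucose-grown baker's yeast will not do.
6. Calculate the fraction imported before cleavage as f = Bv/(Bv + 1 − v). This weighting is needed because brightness reflects concentration, and you want an amount.
7. Compare candidates at one protease level that leaves measurable RFP in both compartments. Fast tags may need the strongest promoter. The highest f marks the fastest tag.

Absolute fractions are approximate, but the order holds if the strains share v. Protease entry is inferred and has not been shown directly. To check for cutting after import, see whether f clearly exceeds the intact fraction on a blot of the same culture.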